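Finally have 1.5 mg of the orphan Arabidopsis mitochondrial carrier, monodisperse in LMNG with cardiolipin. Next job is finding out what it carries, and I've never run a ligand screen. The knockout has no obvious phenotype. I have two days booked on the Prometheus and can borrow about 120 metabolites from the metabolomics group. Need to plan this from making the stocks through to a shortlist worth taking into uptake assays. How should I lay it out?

Screen everything singly at 10 mM, then retest on day two. Beforehand, borrow a few purified mitochondrial carriers with known, unrelated substrates. Make 100 mM stocks in assay buffer and readjust their pH, since pH changes create false hits. Prepare unstable compounds fresh and poorly soluble ones weaker.

Use 10 µl of 0.2 mg/ml protein in 50 mM HEPES with your usual salt, LMNG and cardiolipin. Confirm one clear transition, ramping from 20 to 90°C at 1°C/min. Duplicates take about six runs and 0.6 mg, with four buffer controls and two salt controls per run.

Retest shifts above three control standard deviations at 0.1, 1, 10 and 50 mM, alongside analogues and protein-free blanks. Run the borrowed carriers at 10 and 50 mM, each against its own baseline, since glycine, alanine and highly charged compounds can stabilise nonspecifically, even at 10 mM.

Shortlist up to ten with dose-dependent shifts that the other carriers don't share. If nothing qualifies, broaden the library or try exchange assays with substrates of the closest characterised relatives.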